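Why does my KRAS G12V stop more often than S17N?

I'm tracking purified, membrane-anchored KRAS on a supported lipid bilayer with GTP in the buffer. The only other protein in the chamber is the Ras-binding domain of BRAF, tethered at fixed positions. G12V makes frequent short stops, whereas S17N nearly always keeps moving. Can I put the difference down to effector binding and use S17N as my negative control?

Yes, you can. Inactive S17N can be trapped more than active KRAS when it holds on to a slow activator, such as SOS1 in EGF-stimulated cells, although reports of that are mixed. Your chamber contains no exchange factor. The only partner available is the BRAF domain, which S17N binds poorly, so it is a suitable control.

Divide stopped time by tracked time for each variant, using identical settings, and read the G12V excess as effector binding. Check this on a bilayer without BRAF, where the excess should disappear.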